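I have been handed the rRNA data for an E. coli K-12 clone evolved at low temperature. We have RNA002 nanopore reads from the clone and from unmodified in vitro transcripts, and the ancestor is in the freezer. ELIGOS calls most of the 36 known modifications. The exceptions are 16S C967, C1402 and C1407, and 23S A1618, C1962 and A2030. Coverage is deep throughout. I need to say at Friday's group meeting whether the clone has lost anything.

My first impulse is to sort the absences by chemistry, decide that nanopore is poor at methylated cytosines and m6A, and report no change. That would discard the one useful lead. Reporting six losses would be wrong too. I need to ask whether each individual site gets called in wild type.

With RNA002 and ELIGOS, the three m5C sites, m4Cm1402 and m6A1618 are normally missed. However, m6A2030 is normally called, despite having the same chemistry as m6A1618. Its absence suggests reduced methylation by RlmJ. Results from other labs are mixed, so I must check that pattern in our hands.

1. I will sequence the ancestor and process it identically, treating my interpretation as provisional until then.
2. I will start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune both on the ancestor's known sites. The odds ratio is the native error-to-correct ratio divided by the transcript's.
3. I will inspect about five nucleotides on either side of each site, because signals can fall on neighbours.
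4. I will mark an uncalled site as undetermined if the ancestor also lacks it or coverage is poor. If the ancestor shows A2030, that site is a candidate loss or reduction.
5. I will compare error rates there directly. A rate matching the transcript supports loss, an intermediate rate suggests partial methylation, and an ancestral rate suggests a threshold artefact. These rates are only semiquantitative.
6. I will examine rlmJ and its promoter, then confirm with SELECT or oligonucleotide mass spectrometry, ideally alongside knockout and complemented controls. Losing one site should roughly halve m6A in purified 23S rRNA, but that total cannot identify the site.

On Friday I will present one provisional candidate and five undetermined sites that need another assay.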